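A rule worked out on one kind of subject carries that subject's peculiarities wherever you take it. In lean mice, a long pause in infrared beam crossings is a fair sign of sleep. In obese mice, that rule can miss the extra sleep that brain recordings reveal, possibly because wider bodies trip the beams more easily. The new animals come out resembling the old. Now let's go to sea.

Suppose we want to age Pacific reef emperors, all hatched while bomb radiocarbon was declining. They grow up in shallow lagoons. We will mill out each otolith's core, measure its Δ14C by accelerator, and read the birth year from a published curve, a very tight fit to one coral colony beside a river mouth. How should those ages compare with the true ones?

Notice that we calibrated on one creature and are measuring another. Any steady difference between them goes straight into the answer, however well the original data fit. The coral is our lean mouse, and we are assuming that fish record whatever it did. If the coral runs high, its falling curve reaches each core's value too late, and the fish come out too young. If it runs low, they come out too old.

You may be betting on low, since freshwater can depress Δ14C. But in the north Caribbean, even coral near a river can sit about 5‰ above local otoliths, taking some two years off an age. The cause is uncertain, and for our emperors we can't call the sign at all. We have to measure it. Mill about 0.2 mm from the edges of archived local otoliths with known capture dates, date each sample to the midpoint of its formation, and compare that series with the coral in both slope and level before assigning any birth year.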